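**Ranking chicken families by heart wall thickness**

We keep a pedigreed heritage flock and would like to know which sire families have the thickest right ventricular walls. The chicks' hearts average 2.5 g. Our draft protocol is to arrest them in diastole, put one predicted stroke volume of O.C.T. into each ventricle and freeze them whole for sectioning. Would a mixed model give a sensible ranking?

**Accepted answer**

It can, but halve the injection before you collect any data. One stroke volume sounds cautious, yet it can tear the very wall you are ranking. The damage happens during freezing, most likely when expanding O.C.T. pushes on muscle that can no longer yield. Your families would then be represented only by whichever hearts survived.

The amount per ventricle should be 0.0875 × M^1.05 mL, where M is that heart's mass in grams. Your average chick needs about 0.23 mL, which should be enough to keep the chambers defined. Remove anything extra while it is still liquid.

This is a rule of thumb with limited validation, so practise on surplus chick hearts. After freezing and cutting them, check for escaped medium and right wall splits. Tearing calls for a lower fraction, whereas collapse calls first for a search for leakage. Keep the final fraction constant across families.

Then exclude torn hearts, express thickness relative to equivalent section diameter, and fit your model with sire and dam as random effects.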